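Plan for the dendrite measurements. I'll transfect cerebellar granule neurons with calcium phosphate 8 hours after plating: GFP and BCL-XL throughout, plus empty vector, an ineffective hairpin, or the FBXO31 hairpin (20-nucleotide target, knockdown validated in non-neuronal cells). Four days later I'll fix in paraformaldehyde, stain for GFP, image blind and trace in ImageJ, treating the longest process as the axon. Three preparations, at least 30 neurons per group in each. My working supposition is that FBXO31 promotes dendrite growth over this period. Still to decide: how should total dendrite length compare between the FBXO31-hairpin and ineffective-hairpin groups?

If FBXO31 promotes dendrite growth, reducing it soon after plating should limit growth over the following days. Four days is normally enough for a hairpin to act, and BCL-XL in every group makes selective death an unlikely source of the difference.

I do wonder about off-target silencing, which neither the ineffective hairpin nor the knockdown validation excludes. To overturn the prediction, though, an unintended target would have to promote growth enough to cancel the loss of FBXO31. Nothing here suggests that, and off-target effects more often shorten neurites. A second hairpin or a resistant rescue construct would secure the attribution, but the expected direction stays the same.

Could calling the longest process the axon mislead me if knockdown also shortens axons? Granule neuron axons are usually several times longer than their dendrites by this stage, so shortening would have to be extreme to swap their identities in many cells.

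I expect total dendrite length to be lower with the FBXO31 hairpin than with the ineffective hairpin, which should resemble empty vector. The size of the reduction will depend on how completely the protein is depleted in these neurons.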